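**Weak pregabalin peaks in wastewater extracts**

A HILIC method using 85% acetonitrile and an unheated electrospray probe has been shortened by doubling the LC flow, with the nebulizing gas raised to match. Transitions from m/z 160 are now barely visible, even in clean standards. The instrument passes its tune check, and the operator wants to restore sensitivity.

An amine's signal can move almost wholly into its acetonitrile adduct as these flows rise, so a fading [M+H]⁺ need not mean poor ionization. Scan through the column and compare m/z 160 with 201 at the old and new settings. If 201 dominates despite strong drying, quantify its skeletal fragments against the labeled standard's adduct, with source settings fixed. To stay with 160, reduce both flows. Evidence across analytes is thin, so test both precursors in spiked wastewater and validate the better one at your reporting limit.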